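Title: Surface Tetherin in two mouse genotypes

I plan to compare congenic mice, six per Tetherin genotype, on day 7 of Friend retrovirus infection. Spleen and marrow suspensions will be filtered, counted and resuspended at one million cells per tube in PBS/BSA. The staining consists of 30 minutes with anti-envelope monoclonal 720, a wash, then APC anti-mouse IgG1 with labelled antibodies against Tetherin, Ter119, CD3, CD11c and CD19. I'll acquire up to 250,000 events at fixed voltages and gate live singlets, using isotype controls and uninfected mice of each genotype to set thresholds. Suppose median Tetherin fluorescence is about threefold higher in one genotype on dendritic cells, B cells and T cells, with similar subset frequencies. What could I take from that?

Let's ask what else could produce a threefold shift. We have no Fc block listed, so dendritic cells and B cells could capture antibody regardless of antigen. But that binding would have to rival the specific signal and differ greatly between congenic mice, which our isotypes should reveal. Most T cells also carry little Fc receptor, yet they show the same shift. Blocking is sensible, but Fc binding doesn't explain this pattern.

Could our anti-mouse IgG1 interfere? It can label the few IgG1-bearing B cells and, unless cross-adsorbed, may bind rat antibodies in the cocktail. That would mainly affect which cells we call envelope-positive. With proper compensation, it is unlikely to triple the Tetherin median across three lineages in just one genotype.

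Tetherin is also interferon-inducible, so different responses to infection could contribute. That would still be a real surface difference, and our uninfected mice will show whether it was already present.

So we can take it that this genotype displays roughly threefold more surface Tetherin on these cells at day 7, assuming both alleles retain the antibody's epitope, and that subset proportions don't explain it. We can't yet say whether synthesis or trafficking is responsible, or whether viral restriction is stronger.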